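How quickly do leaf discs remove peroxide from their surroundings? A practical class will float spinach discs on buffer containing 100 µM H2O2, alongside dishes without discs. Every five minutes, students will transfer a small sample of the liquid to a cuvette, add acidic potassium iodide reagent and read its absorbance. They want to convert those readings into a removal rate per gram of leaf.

Begin with what the iodide touches. Given to living Arabidopsis as a scavenger, it also shifts superoxide staining, in directions that vary between labs. The signal rises in repeatedly treated petals, judging from unquantified images of one dye, and falls in ROS-overproducing mutant or pathogen-exposed roots. Such experiments need stains for both species. Here iodide meets only withdrawn liquid. It has no tissue to act on and no fluorescent dye to disturb, so the ordinary calculation applies.

1. In acid, peroxide oxidizes excess iodide, giving one triiodide ion per H2O2 molecule. Once the color has developed, the triiodide therefore measures the peroxide in the sample.

2. Triiodide absorbs near 350 nm. By the Beer–Lambert law, absorbance is linear in peroxide concentration C, so A = b + kC, where b is the blank and k is the calibration slope.

3. Obtain b and k from standards spanning 0–100 µM, using the same buffer, reagent volumes and development time as the samples. Dilution by the reagent is then built into k.

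4. Convert each reading with C = (A − b)/k.

5. Plot C against time and fit the early, nearly straight portion. Call the rate of decline r for dishes with discs and r0 for those without. The part due to the leaves is r − r0.

6. Concentration multiplied by volume gives amount. With bath volume V in liters, disc fresh mass m in grams and rates in µM per minute, the removal rate is (r − r0)V/m. Small samples leave V effectively constant.

Have the class calculate this value for each dish and report the mean as micromoles of H2O2 removed per minute per gram of leaf.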